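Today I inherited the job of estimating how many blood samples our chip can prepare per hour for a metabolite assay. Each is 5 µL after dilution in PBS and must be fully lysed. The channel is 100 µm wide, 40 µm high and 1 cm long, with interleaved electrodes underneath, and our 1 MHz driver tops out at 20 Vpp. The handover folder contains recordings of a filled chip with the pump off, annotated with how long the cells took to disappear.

A quick estimate would treat those disappearance times as required residence times, and could badly understate capacity. With the pump off, negative dielectrophoresis tucks cells over the electrode centres, away from the intense edge fields that flowing cells keep crossing. Their eventual disappearance might just reflect heating.

What I need is the fastest flow that clears completely within 20 Vpp. I'll start at 20 µL/hr, about 1.4 mm/s, and check that cells exit unpowered. Then I'll apply full voltage while pumping, wait several transits, and compare the two ends. Cells must keep entering, with none leaving or piling up, and must reappear when I switch off. Cooling between runs, I'll drop by 1 V until I see survivors, then repeat at increasing speeds. I can't borrow a narrower chip's limit, which could be much higher.

Once effluent counts confirm the fastest successful rate, dividing it in µL/hr by 5 µL gives an upper bound on samples per hour. I'll then allow for loading and for cooling pauses that keep the outlet well under 50 °C.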